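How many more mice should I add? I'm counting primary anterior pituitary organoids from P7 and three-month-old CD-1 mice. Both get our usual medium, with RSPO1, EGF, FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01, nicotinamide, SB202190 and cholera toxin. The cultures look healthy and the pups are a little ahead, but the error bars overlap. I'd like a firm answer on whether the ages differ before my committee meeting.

Spend the next animals on a second medium. Yours was optimized for adults and suppresses neonatal outgrowth, so more replicates would only make an underestimate more precise.

Keep your base and your doses of RSPO1, EGF, SB202190 and cholera toxin, and drop the other eight. Plate half of every suspension in this and half in the full recipe, for both ages. Use 10,000 cells per dome and three or more independent preparations per age, all fed and scored alike.

Make the lean medium your headline comparison, and test age by medium in a two-way model that pairs the halves. Expect pups to lead by tens of times, with adults barely moving. Do check the adults, because a decline would flatter your ratio. The evidence covers little beyond this one pup age, so treat the size as approximate.

Stain the starting cells for SOX2 too, and report yield per SOX2-positive cell seeded alongside yield per total cell. Pups have severalfold more stem cells proportionally, which explains part of the gap. Finally, confirm that the organoids express SOX2 and lack hormones.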